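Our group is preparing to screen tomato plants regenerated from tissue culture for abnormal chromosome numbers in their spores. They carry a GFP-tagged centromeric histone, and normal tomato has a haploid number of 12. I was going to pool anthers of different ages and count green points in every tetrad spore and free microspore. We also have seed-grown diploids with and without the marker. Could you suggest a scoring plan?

The green points in a spore can come from the marker or from the plant itself, and both sources can change with age. Arabidopsis meiocytes and young spores typically show one native dot until the mid-uninucleate stage, while WOX2-driven CENH3-GFP becomes countable in late uninucleate spores. Tomato may have a comparable sequence, in which case pooling would turn age differences into apparent chromosome differences.

Labs disagree in their observations, so establish the timing yourself. Sort anthers from both seed-grown controls by stage, from tetrads to binucleate spores, and image them without altering the settings. You need a stage with no dot in unmarked plants and 12 in most marked nuclei, with none higher. Look at late uninucleate spores first.

Then count three sets of at least 100 spores per regenerant in whole-nucleus stacks. Expect some undercounting, which likely reflects superimposed centromeres or incompletely loaded marker. Judge each plant against the marked diploid, and check suspected losses by scoring tetrads for micronuclei.

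Drop the pooling, and screen only at a stage that meets those conditions.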